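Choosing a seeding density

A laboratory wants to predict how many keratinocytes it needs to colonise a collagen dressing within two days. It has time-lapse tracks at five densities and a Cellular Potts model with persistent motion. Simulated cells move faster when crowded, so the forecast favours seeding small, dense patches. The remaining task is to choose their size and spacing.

This forecast depends on crowded cells moving in a physically possible way. Potts cells can break into fragments and cross one another, inflating speed and making colonisation look too quick. Before optimising, plot the fraction of cells with disconnected parts against density. Repeat the density series with connectivity enforced and all other settings fixed, checking that solitary cells still migrate normally. Crowding may now slow movement. A rise in speed without longer persistence makes this check particularly urgent. Base the patch layout only on runs in which cells stay intact.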